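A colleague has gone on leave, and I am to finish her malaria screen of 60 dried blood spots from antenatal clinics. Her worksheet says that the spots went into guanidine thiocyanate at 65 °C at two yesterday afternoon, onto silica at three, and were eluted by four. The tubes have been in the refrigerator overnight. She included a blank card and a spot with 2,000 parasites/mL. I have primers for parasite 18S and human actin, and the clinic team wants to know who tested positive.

My first question is what exactly sat overnight. When blood spots remain in guanidine thiocyanate at 65 °C until morning, low-density Plasmodium DNA can become undetectable although the human signal improves. Had that happened, I would want new extracts with one hour of lysis, and I would take no comfort from actin.

Her times settle it. Lysis ran from two until three, and purification followed directly. What spent the night in the refrigerator was purified DNA, already separated from the lysis buffer. That is ordinary storage, so I have no reason to use up more cards or run a comparison of incubation times. I will carry on with the normal assay.

1. I will match the tube labels to the worksheet, mix the eluates gently and spin them down.
2. I will prepare the 18S and actin reaction mixes in the clean area, following our established recipes.
3. I will load the samples in duplicate, together with her extracted blank, her weak positive and a no-template control, and run our standard cycling programme.
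4. I will read the controls first. The blank and the no-template wells should show no amplification. The weak positive should fall within our own reference range, which I expect to be near Ct 29–30 for 18S. If it fails, I will hold the negatives and investigate, as I would in any run.
5. I will check actin in each sample to catch a missed punch or a badly inhibited reaction, and repeat any sample that fails.
6. I will call positives using our usual cutoff and retest discordant duplicates. Provided the controls pass, samples with normal actin and no 18S signal will be reported as not detected, with the detection limit stated.

Afterwards I will freeze the remaining eluates and send the results to the clinic team.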